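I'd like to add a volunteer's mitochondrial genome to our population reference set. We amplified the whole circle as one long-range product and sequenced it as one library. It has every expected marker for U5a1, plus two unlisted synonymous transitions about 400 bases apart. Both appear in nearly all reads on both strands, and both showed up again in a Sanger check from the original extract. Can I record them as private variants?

Yes, you can. Neighboring surprises raise concern when a genome is stitched together from separate PCRs. There, the unusual piece might be the only one from the right person, so both it and the remainder need retesting from the original DNA.

Your sequence came from a single product, so there were no pieces to exchange. Its haplogroup markers are complete, and the Sanger result ties both variants to the volunteer's extract. Record them as private variants on U5a1, finish your normal coverage checks, and add the genome.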